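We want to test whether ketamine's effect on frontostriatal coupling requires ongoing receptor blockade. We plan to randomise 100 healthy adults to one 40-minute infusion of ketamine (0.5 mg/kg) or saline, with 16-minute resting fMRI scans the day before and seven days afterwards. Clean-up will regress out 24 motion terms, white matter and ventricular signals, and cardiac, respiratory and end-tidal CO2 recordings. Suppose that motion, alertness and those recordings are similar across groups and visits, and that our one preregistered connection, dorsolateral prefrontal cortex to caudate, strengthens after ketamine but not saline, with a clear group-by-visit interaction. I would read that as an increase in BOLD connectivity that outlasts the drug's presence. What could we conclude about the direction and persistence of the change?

The persistence claim depends first on whether the drug could still be blocking receptors at the second scan. Ketamine's elimination half-life is about three hours, so seven days represents over fifty half-lives. Its metabolites last longer, but even a twelve-hour half-life for norketamine would leave less than a ten-thousandth of its peak, and the later metabolites are much weaker NMDA receptor blockers. Trapping within channels can outlast plasma exposure, but ketamine escapes as they reopen, making meaningful blockade after a week implausible.

Direction is the next concern, because clean-up can shift correlations. Global signal regression, in particular, can turn a widespread change into an apparent local change of opposite sign. The proposed pipeline does not include it, and instead applies the same motion, non-grey-matter and physiological regressors to both arms. The caudate's proximity to the ventricles makes motion and pulsation relevant, but these are modelled and, like alertness and CO2, stipulated to be similar across groups and visits.

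Repeat scanning and regression to the mean should affect both randomised arms alike, and the inference rests on a clear interaction for one preregistered connection. Participants may well recognise ketamine, so the design does not separate its pharmacology from the consequences of experiencing it, but the proposed reading claims no such separation. Likewise, BOLD correlation cannot establish synaptic strengthening or which region drives the other, and the wording appropriately stops at BOLD connectivity.

Given the supposed results, I would accept the interpretation and proceed as planned. A single infusion increases dorsolateral prefrontal–caudate BOLD connectivity relative to saline, and the increase is present at seven days, after the drug has effectively cleared, supporting an effect that does not require ongoing receptor blockade.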